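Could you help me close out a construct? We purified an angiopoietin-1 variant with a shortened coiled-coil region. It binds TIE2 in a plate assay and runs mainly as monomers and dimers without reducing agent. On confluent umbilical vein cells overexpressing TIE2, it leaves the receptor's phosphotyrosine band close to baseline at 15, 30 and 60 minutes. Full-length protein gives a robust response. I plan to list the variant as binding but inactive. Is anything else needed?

The monomers and dimers on your nonreducing gel stand out. Angiopoietins rely on clustering TIE2, and a poorly oligomerized one may activate only scattered spots along cell contacts. If a fraction f of the baseline signal rises k-fold, your band changes by 1 + f(k − 1). A fivefold rise in a twentieth of the signal would therefore appear as just 1.2-fold. Your full-length control does not show that you could detect so little. Measure within the contacts before assigning a label.

1. Culture the cells on coverslips until fully confluent. In sparse cultures, TIE2 may go to matrix contacts, and this readout does not apply.
2. Give a one-hour treatment with the variant, titrating around 300 ng/mL. Run vehicle, full-length angiopoietin-1 and angiopoietin-2, the last as a control for recruitment with little phosphorylation.
3. Fix the cells and stain phospho-TIE2 (Tyr992), total TIE2 and nuclei. Use one set of unsaturated imaging settings throughout.
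4. Code the files, switch off the phospho channel, and draw around contacts between randomly picked cells. Collect several hundred for each condition.
5. Correct both channels for background, then divide phospho by total in each region. This step matters most, since receptor accumulation alone can brighten a junction.
6. Perform at least three independent experiments and use those as your replicates. The spread among vehicle values indicates the smallest rise you could detect.

If the ratio is repeatedly above vehicle, list the variant as a weak agonist acting at junctions, and show a parallel blot for overall strength. Verify the staining by TIE2 knockdown, and look for TIE2-dependent lumen enlargement in spheroids in fibrin. If imaging is also negative and the controls behave, your proposed label is justified for these cells, doses and lot.

Experience with this assay covers only a handful of ligands, and low oligomerization remains a plausible explanation rather than a proven cause.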